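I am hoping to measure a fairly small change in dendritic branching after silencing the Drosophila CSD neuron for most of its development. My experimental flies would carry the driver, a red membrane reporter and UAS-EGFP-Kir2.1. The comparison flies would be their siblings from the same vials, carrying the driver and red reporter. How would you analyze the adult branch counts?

Compare the two groups directly. Baselines need extra attention when inactive tetanus toxin is the sole control, since limited evidence suggests that it can slightly change this neuron's branching, for reasons unknown, and could mask a small effect. Your comparison flies carry only the driver and reporter, so you already have the baseline that would be added in that situation. Count branch points blind in singly labeled cells, using the red channel for both genotypes. Proceed as planned, and report the difference in means with its confidence interval.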